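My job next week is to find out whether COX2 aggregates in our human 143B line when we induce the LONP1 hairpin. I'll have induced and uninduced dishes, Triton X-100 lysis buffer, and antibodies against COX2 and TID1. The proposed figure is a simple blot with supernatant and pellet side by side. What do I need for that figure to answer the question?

A COX2 pellet band alone won't answer it. With LONP1 depleted in human cells, COX2 comes down from gentle Triton lysates, but sonication shrinks that band. TID1 and CLPX hold firm.

So I'll split each lysate and sonicate half in the Triton buffer, eight times for 5 seconds on ice, before spinning both halves. Then I'll compare pellet/(pellet + supernatant) between induced and uninduced dishes. Only an excess that is still there after sonication gets called strongly insoluble. Whatever is released goes in my legend as detergent-insoluble but sonication-sensitive.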